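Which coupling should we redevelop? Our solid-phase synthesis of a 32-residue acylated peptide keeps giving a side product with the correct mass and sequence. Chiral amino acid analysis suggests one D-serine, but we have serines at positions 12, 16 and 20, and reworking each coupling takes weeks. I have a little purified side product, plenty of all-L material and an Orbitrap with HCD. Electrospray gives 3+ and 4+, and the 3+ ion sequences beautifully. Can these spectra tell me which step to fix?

They may, but acquire the 4+ ion before choosing a step. Epimers have identical fragment masses, so the site has to come from intensities. Although 3+ seems attractive because less mobile protons might preserve stereochemical differences, it can sequence perfectly and reveal no site. Why this happens is unknown.

1. Isolate 4+ for both materials. If you can obtain a known central epimer, compare charges on that first, since the evidence covers only one similar peptide on one instrument.
2. Begin at 20% normalised collision energy. Adjust within 15–30% for the greatest contrast between materials, even at some cost in signal. Expect little contrast near 40%.
3. Record about twenty spectra of each under identical conditions, plus an independent all-L run.
4. Match b and y ions within 10 ppm, keeping fragment charges separate. Divide each intensity by the summed matched intensity in its spectrum.
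5. For every doubly charged y ion, calculate ΔI = mean normalised side-product intensity − mean normalised all-L intensity, and run a t-test on the replicates. The two all-L runs should give ΔI near zero. The b ions and triply charged y ions tell you much less.
6. Plot ΔI along the sequence and take the strongest significant increase. Your y(n) comes from cleavage after residue 32 − n, and the D-residue is probably that residue or the preceding one. Allow a window of about three residues.

Your serines are far enough apart for this to separate them. A gain at y20 or y19 would implicate position 12, at y16 or y15 position 16, and at y12 or y11 position 20. Make the indicated epimer and check that it matches before redeveloping that coupling.

A flat profile clears none of the steps. Sites near the termini can be missed, and contamination with all-L product weakens the signal.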